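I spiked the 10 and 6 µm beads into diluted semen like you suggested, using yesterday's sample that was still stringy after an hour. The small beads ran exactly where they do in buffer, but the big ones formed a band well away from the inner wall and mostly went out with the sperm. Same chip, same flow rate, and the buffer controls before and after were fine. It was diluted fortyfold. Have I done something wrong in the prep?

Your prep is probably fine, and your controls clear the chip and pump. Stringy semen can push the big beads outward even at fortyfold dilution, while sperm and small beads focus normally. The cause is uncertain, but gel-like material probably survives dilution and gathers at the inner wall. Repeated passes seem to break it up and discard it.

For the next stringy sample, I would do this:

1. Dilute one portion about fiftyfold and run four passes at your usual flow rate, recirculating only the outer output. Each pass halves the volume, so start with about 50 mL. Expect poor removal for the first one or two. Count beads and sperm each time, and watch for the big beads returning to the inner wall.
2. If they don't, dilute a second portion tenfold, spin at 500 g for 10 minutes, and resuspend in fresh buffer to the same final dilution before adding beads. If they now focus, the fluid was responsible, and washing is your fix.
3. If it won't pellet cleanly, mix the semen with an equal volume of 10 IU/mL bromelain for 10 minutes at 37 °C, then wash. If surface proteins matter, skip the enzyme and try 100- to 200-fold dilution with recirculation.

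If washing doesn't help, look under the microscope for beads caught in mucus or coated with sperm. Straining at 40 µm and blocking the beads with 1% BSA should reduce that.

Before each run, let the liquefied semen drip from a wide-bore pipette. A thread longer than 2 cm is your cue to recirculate or wash it first.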